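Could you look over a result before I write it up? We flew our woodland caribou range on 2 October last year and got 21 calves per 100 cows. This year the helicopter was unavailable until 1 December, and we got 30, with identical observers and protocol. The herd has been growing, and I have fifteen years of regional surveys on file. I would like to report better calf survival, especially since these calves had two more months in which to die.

Those two months could have produced your increase. Observed ratios can climb through autumn despite deaths, perhaps because cows with calves are slow to join the groups you spot. Identical observers would not prevent that.

First, fit your archive with ratio = intercept + b × day of year + c × year, giving each herd a random intercept. Keep growth and decline periods apart, and use the growth slope. Plot date against year too, because steadily later flights would make their effects inseparable.

Next, provided the archive spans both dates, bring December back to 2 October by calculating 30 − 60b. Repeat at both confidence limits of b, significant or not, and include each flight's sampling error when comparing with 21.

If the archive cannot supply a slope, try scenarios in which the delay adds anything from slightly below zero to about 20 calves per 100 cows. That range rests on observational evidence from one region, but it easily covers your nine.

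Unless your own slope and its uncertainty leave a clear gap, write that improved survival is not established. If a gap remains, check whether more cows calved this spring.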